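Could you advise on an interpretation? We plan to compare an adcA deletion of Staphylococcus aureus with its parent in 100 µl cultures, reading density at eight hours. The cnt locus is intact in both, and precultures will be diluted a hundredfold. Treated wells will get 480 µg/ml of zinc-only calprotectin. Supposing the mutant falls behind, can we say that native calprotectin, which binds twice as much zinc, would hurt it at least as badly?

Your "at least" puts the two proteins on a single scale of strength, yet one has lost a site that does several jobs. Taking away such a part changes several conditions together. The stress you are studying may ease while something newly available obstructs the cell's way of coping with it.

The missing site binds manganese and ferrous iron as well as zinc. Your mutant copes without AdcA by using Cnt and its metallophore, staphylopine, and the metals left unbound appear to interfere with that route. This explanation is inferred, and the responsible metal is unknown. Still, at your dose an adcA mutant can trail its parent with the variant and keep pace with native protein. What you propose as a lower bound could be a defect that native calprotectin doesn't produce at all.

So no: the variant creates a different mixture of available metals, and can be the harder test of AdcA despite binding less zinc. Measure the contribution with wild-type protein, from doses that spare the parent to doses that strongly inhibit it. Subtract blanks, divide treated by untreated density to get R, and report 1 − R(mutant)/R(parent) for each protein and dose. If wild-type protein reveals no defect, add a cnt mutant and the double mutant. A double that grows worse than either single would show that the systems overlap.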